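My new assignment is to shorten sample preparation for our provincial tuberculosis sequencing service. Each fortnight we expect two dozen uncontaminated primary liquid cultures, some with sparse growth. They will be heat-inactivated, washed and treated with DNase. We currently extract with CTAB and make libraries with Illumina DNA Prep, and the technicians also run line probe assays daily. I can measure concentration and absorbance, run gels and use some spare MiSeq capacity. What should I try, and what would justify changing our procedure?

Cultures like these yield sequenceable DNA after GenoLyse alkaline lysis, provided ethanol precipitation and bead clean-up follow. About four-fifths of reads should map, close to CTAB. If I dismissed it because tagmentation needs double-stranded DNA, I would lose a working method that suits a line probe laboratory. Starting afresh, I would prefer InstaGene with mechanical homogenisation and beads for time and cost.

Other quick reagents aren't automatically equivalent. FluoroLyse works with the same clean-up, but Xpert buffer with heat gives extracts that fail library preparation, however high the yield and even after purification.

It isn't known which steps can be dropped, so I'll keep them all.

1. I'll take the prepared cells from 5 mL of culture and follow the kit instructions, lengthening the 95°C incubation to 10 minutes. Lysate and pellet stay together until precipitation.
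2. I'll spin at 21,000 × g for 10 minutes, then mix 190 µL of supernatant with 19 µL of 3 M sodium acetate and 1 mL of cold 96–100% ethanol.
3. After an hour at −20°C, I'll spin for 10 minutes at 4°C, wash with 70% ethanol, dry, and dissolve in 20 µL of water.
4. I'll clean with an equal volume of AMPure XP beads and run Illumina DNA Prep with 10 PCR cycles.

Concentration and absorbance won't settle anything, as extracts with low A260/230 often sequence well after beads. PCR for a 615 bp pncA fragment exposes the Xpert failure, but a band is no guarantee. NucleoMag Pathogen extracts amplify and pass library checks, yet map poorly.

The supporting evidence is small, and performance on individual low-yield cultures isn't established. I'll therefore divide a few cultures, including a sparse one, between both methods. Without a band, I'll troubleshoot or change method. Otherwise I'll sequence, and rewrite our procedure only if mapping and depth per read are comparable to CTAB or better.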